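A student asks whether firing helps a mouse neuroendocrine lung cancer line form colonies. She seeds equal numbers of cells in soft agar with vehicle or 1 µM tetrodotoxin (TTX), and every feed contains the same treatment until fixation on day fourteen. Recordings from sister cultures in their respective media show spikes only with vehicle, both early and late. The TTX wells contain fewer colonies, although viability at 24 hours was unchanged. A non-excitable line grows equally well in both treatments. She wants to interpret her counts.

**1. Compare the period of drug exposure with the period of colony growth. Do they match?**

They do, and this decides how the counts should be read. Trouble arises when excitable cells are silenced for a while and then released before or during the assay. They can compensate during the block and become overactive once it ends, so a supposedly inhibited group may actually have been stimulated. Here TTX was present at seeding and in every feed until fixation. The cells were never released, and the late recordings show that the block held. The ordinary comparison of drug with vehicle is valid.

**2. How should she analyse the plates?**

She should code the images so that she is blind to treatment and apply one minimum colony size throughout. For each well, colony-forming efficiency is the number of colonies divided by the number of cells seeded. She should average replicate wells within each independent experiment, then divide the TTX efficiency by the matching vehicle efficiency. She can report that ratio with a confidence interval, using independent experiments as the replicates. Finally, she should repeat the calculation for the non-excitable line and compare the ratios between lines. She needs no recovery period or post-washout time course to interpret these plates.

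**3. What can she conclude?**

Provided the reduction holds across independent experiments, she can conclude that firing promotes colony formation in this line. The drug suppressed spikes throughout the assay, fewer colonies formed, and the unaffected non-excitable cells argue against general toxicity. Normal viability at 24 hours is no contradiction, because a cell can survive for a day without being able to found a colony. Her conclusion applies to growth in culture. A claim about metastasis would require a separate animal experiment, using a form of sustained inhibition that mice can tolerate.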